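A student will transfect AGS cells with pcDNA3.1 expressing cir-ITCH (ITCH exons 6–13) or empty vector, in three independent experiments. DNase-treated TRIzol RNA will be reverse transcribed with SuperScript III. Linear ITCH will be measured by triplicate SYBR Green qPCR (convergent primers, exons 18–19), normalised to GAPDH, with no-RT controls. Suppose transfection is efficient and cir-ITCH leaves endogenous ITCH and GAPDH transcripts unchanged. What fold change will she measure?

The main difference between the two samples is that one contains abundant RNA from exons 6–13, including the circle, its unspliced precursor and any linear or concatenated by-products. Convergent primers within those exons would count all of these as linear ITCH. These primers, however, lie in exons 18–19, which the construct lacks. Neither the plasmid nor its transcripts can supply the amplicon, and rolling-circle reverse transcription of the circle only produces more copies of exons 6–13. The signal therefore comes from endogenous ITCH in both samples.

A second possibility is that the extra RNA competes during reverse transcription, lowering the yield of ITCH cDNA more than that of GAPDH so that normalisation fails to cancel the effect. This would require the construct's RNA to consume a substantial share of the primers or enzyme. Even a strongly expressed transcript is a small fraction of total RNA, most of which is ribosomal, so any effect should be negligible at normal input. General transfection stress is shared with the empty-vector control, and GAPDH is unchanged by supposition.

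She should measure a fold change of about 1, corresponding to a ΔΔCt near zero. Ordinary scatter might put individual experiments at roughly 0.8 to 1.25, with no consistent direction. That would correctly report that cir-ITCH overexpression leaves linear ITCH unchanged.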